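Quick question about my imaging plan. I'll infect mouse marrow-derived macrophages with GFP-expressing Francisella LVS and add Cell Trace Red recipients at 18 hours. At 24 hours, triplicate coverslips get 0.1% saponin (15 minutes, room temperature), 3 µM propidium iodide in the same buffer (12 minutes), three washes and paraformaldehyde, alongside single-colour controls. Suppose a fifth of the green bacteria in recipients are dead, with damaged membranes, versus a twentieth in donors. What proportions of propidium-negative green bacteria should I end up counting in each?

I'll follow a dead green bacterium through to the count. First, propidium has to reach it, crossing the plasma membrane and perhaps a vacuole. Both contain cholesterol, so 15 minutes in 0.1% saponin should open them, and saponin remains present during staining. Twelve minutes is ample for such a small dye. To make recipients resemble donors, three quarters of their dead bacteria would have to remain shielded, which seems unlikely. Live bacteria lack cholesterol-rich membranes and should still exclude it.

Next come the washes. Some cytosolic bacteria might be lost, but saponin pores are much smaller than bacteria, and loss only matters if it favours live or dead ones. Free dye is removed before fixation, limiting staining of bacteria damaged by the fixative. Bacteria that have already lost their GFP go uncounted, but your fractions refer to green ones.

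At the microscope, Cell Trace Red could bleed into the propidium channel in recipients. Your single-colour controls will reveal that, and diffuse cytoplasmic signal should be distinguishable from bacterial puncta.

I expect about 80% of green bacteria to be propidium-negative in recipients and about 95% in donors.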